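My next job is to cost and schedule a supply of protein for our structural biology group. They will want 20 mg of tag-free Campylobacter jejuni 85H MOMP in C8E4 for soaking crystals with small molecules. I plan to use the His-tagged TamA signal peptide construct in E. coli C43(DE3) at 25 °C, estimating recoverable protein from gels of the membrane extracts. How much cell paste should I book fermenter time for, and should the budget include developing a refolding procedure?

Both answers hang on the extraction I use for the estimate. My habit would be to strip the inner membrane with sarkosyl, particularly as MOMP from Campylobacter itself tolerates that. But this recombinant version then stays in the pellet with SB3-14, LDAO or octyl-POE. I'd see almost nothing soluble and ask for an enormous fermentation or a refolding project, neither of which is needed.

Sarkosyl might render good protein insoluble, or it might remove the folded share and leave existing aggregates. I needn't settle that, because untreated total membranes extract much better in 5% Elugent or 1% SB3-14. The tag has to come off and SB3-14 may stop TEV protease working, so Elugent it is. That route gives trimers with native structure and conductance.

I can expect around 10 mg per 50 g of cells, so 20 mg calls for about 100 g. For each 50 g batch, my schedule is this:

1. On day one, I'll homogenise total membranes, with no detergent pre-wash, in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent, then leave them rotating overnight at 4 °C.
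2. On day two, I'll spin for an hour at 100,000 × g, add three volumes of detergent-free buffer to the supernatant to reach 1.25% Elugent, and cycle it over nickel resin overnight at 4 °C.
3. On day three, I'll wash with 0.25% Elugent and 30 mM imidazole and elute at 250 mM imidazole. I'll add 1 mg of His-tagged TEV protease and dialyse against 10 mM imidazole buffer overnight at room temperature.
4. On day four, I'll run it over nickel again, keep the flow-through and exchange into 0.45% (w/v) C8E4 by gel filtration.

As the yield is approximate, I'll book 150 g of paste, covering two batches and a frozen spare, and leave refolding out of the budget.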